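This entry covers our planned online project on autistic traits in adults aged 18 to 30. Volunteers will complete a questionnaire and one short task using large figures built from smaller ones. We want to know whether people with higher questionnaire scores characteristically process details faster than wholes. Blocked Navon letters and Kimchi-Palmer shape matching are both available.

A characteristic bias must reappear on another day.

1. Compare the exact scores by retest correlation. Over a week, single-match Kimchi-Palmer reaction-time bias reaches about 0.7, against 0.4 for Navon reaction-time bias.
2. Do not select by split-half, because it can reverse that ranking. A short task's low, uncorrected value is no ceiling.
3. Name the task in your hypothesis, because the two biases are not interchangeable.
4. Use single-match trials for this project's score, subtracting median correct global reaction time from median correct local reaction time.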